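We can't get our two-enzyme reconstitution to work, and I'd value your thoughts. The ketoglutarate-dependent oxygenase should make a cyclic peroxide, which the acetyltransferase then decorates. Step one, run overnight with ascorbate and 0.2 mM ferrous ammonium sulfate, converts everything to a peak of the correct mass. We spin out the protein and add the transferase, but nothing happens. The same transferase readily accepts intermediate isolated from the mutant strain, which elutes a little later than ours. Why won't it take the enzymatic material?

Your peak is probably an isomer of the real intermediate, since it has the same mass but a different retention time. My best bet is that the peroxide forms and is then rearranged by your added iron, which at 0.2 mM is far more than the enzyme binds. Free ferrous iron, kept reduced by ascorbate, readily opens cyclic peroxides to products such as hydroxy ketones or hemiacetals with no change in mass. Try step one with no added iron, since the metal that copurifies with the enzyme can be enough.

First co-inject the two samples to confirm that they differ. Then incubate the mutant's intermediate overnight in your step one mixture without oxygenase, alongside a buffer-only control. If it turns into your earlier peak, you have the explanation. Also sample the oxygenase reaction, with and without added iron, at 2, 10, 30 and 120 minutes, extracting into cold ethyl acetate without acid and injecting promptly, to see which gives the later peak.

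For the next attempt, I'd put both enzymes and about 1 mM acetyl-CoA in from the start, with the transferase in excess so that it captures the peroxide as it forms. Try 5 to 10 µM oxygenase purified without chelators, your usual ketoglutarate, no added iron and 0.2 to 0.5 mM ascorbate near pH 7 for 30 to 60 minutes. If the oxygenase is inactive that way, load it with iron and desalt it, or titrate in up to about one equivalent, judging by the later peak rather than by conversion. Leave out DTT and TCEP, which can reduce peroxides. If you need separate steps, stop the first as soon as the right peak is at its maximum and extract it, because spinning out the protein leaves any free iron and ascorbate behind.

If the authentic material survives and only your earlier peak ever appears, even without added iron, the oxygenase may make a different isomer, or the pathway may need another enzyme between these two. Try adding cell-free extract from the mutant, look for an unassigned isomerase in the cluster, and isolate enough of both compounds to compare by NMR.

Should the peaks co-elute after all, suspect inhibition by something carried over. Spike authentic intermediate into your spent mixture and add transferase and acetyl-CoA. If that also fails, extracting your product before step two should cure it.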